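A vision researcher might assume that mapping a neuron with flickering bars reveals how its inputs differ. Yet each bar stimulates many overlapping inputs, and their sum conceals differences in shape that could explain a preference for one direction of motion. The inputs need mapping individually.

A microbiologist meets similar trouble when dissolving all the stained biofilm in a well. A heavy ring at the air surface can obscure a response in the bottom film, so the regions need separate inspection. Both measurements merge parts that behave differently, weakening the evidence from each.

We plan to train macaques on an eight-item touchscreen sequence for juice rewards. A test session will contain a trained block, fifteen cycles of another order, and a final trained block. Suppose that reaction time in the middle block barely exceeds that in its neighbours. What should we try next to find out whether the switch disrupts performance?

This score also merges parts, although they are successive in time.

| Case | Combined reading | What may be hidden |
|---|---|---|
| Neuron | Summed response | Individual input shapes |
| Biofilm | Total stain | Bottom response |
| Macaque | Block reaction time | Slowing just after the switch |

Humans begin adapting to a new sequence within two or three cycles, and readjust over a similar period. If macaques do likewise, later transfer cycles will lower the test value and early return cycles will raise the baseline. Disrupted animals could then appear to have learned nothing.

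Reanalyse before adding training. Choose an early window before viewing the curves, provisionally two cycles, and plot median correct reaction time for every repetition. Subtract the final pre-switch cycles to obtain initial cost. Score early-to-late adaptation and return-block recovery separately. If pooling is responsible, the plot should show a peak that fades. If it is flat, keep the whole-block estimate.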